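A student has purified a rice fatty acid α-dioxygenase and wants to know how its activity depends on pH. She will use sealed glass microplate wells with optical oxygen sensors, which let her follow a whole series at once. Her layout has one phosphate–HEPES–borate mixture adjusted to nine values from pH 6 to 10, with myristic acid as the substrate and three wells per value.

First replace the mixture with separate 0.1 M buffers: acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10.

**1. Why change a layout that holds composition constant?**

Phosphate and some sulfonate buffers, reportedly including HEPES, can inhibit α-dioxygenases, whatever instrument detects the oxygen. Every well would contain them. Because inhibition can vary with protonation, scaling to the fastest well may leave a false peak.

**2. How can she distinguish buffer effects from pH effects?**

She should run both Tris and glycine at pH 9 and plot initial rates separately for each buffer. A step at that shared pH points to the buffer. She should also measure pH before and after each reaction, since buffering is weak from 6 to 7.

**3. Could her mixture still be usable?**

It could, because few homologues have been examined. She can add increasing amounts of each component to Tris wells at matched pH and ionic strength, rejecting any that slows the reaction beyond replicate scatter. The complete mixture must match single-buffer rates throughout the range.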